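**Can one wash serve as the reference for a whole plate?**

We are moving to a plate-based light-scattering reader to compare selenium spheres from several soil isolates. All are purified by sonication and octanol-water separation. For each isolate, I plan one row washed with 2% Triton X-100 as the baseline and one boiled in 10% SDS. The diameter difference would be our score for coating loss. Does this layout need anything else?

Add an untreated row for every isolate, and score coating loss chemically. Your proposed baseline could be the most aggregated row, even though Triton takes away less of the lipid-rich cap than boiling SDS. The SDS row is unpredictable too. Its diameter may hold steady or increase as cap comes off, and this unexplained disagreement occurs even within a strain. Subtracting the rows therefore cannot measure coating loss.

Use three independent batches with triplicate wells. Apply Triton for 20 minutes at 27°C or SDS for 30 minutes at 100°C, then give everything two water washes.

Read diameter and polydispersity on the plate. Polydispersity can approach 0.9 after Triton, making diameters unreliable, so look for clusters across several electron microscopy fields.

Pellet matching aliquots and assay their lipid, protein and carbohydrate, keeping supernatants separate. Normalize to dry particle mass and score each loss as 1 − treated/untreated.

The detergent ranking is not consistent across labs, so verify it on a pilot plate of your isolates.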